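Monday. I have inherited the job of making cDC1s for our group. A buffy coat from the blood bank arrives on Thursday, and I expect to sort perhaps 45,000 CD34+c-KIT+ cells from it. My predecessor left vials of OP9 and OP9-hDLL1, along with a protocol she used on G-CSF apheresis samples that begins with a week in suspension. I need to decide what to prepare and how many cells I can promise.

Her donors were mobilized and mine is not. My progenitors might never expand in suspension, and OP9 alone could support them badly. I need growing human marrow mesenchymal stromal cells. On Wednesday I'll plate them 3:1 with OP9-hDLL1, both irradiated, at 3,000 feeders per well. On Thursday, 1,000 freshly sorted progenitors go directly into each well with the FLT3L-based cytokine mix. That should multiply them about a hundredfold in two to three weeks, roughly ten times what OP9/OP9-hDLL1 gives, and favor cDC1-like cells. Labs disagree, so I'll include OP9/OP9-hDLL1 controls before promising anything.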